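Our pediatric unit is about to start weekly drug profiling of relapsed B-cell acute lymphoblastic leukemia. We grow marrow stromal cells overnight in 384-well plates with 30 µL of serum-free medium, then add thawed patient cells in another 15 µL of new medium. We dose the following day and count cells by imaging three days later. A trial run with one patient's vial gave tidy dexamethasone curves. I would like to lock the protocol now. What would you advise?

Make stroma-conditioned medium your standard suspension medium before you lock it. Lymphoblasts arriving in fresh medium sometimes lift the stroma into clumps, which corrupts counts and curves. One good run offers little protection, since even aliquots from the same patient can behave differently.

1. Start extra stromal dishes six days ahead of each thaw.
2. With three days to go and the dishes about 70% confluent, wash with PBS and change to your serum-free medium.
3. At thawing, harvest that medium, spin it, and take up the patient cells straight away in the neat supernatant.
4. Gently dispense 15 µL onto the 30 µL already in each well. Keep your dosing and imaging times.

Examine cocultures for gaps and clumps at both times, and rerun badly detached screens. Expect fewer failures, although the size of the benefit is uncertain and these 384-well volumes need validation. Run several samples in both media. Wherever both layers survive, final viability and potency should match as closely as ordinary repeats do.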